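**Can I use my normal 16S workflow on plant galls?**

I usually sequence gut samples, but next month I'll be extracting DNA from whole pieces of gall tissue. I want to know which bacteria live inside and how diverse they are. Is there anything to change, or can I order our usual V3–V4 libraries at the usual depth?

You would probably underestimate diversity, with host DNA taking most of your reads. In grapevine galls it takes nearly all of them. There, a reverse primer with a 3′-terminal chloroplast mismatch almost abolishes chloroplast reads, though mitochondrial reads remain.

Choose such a primer for your host. Proofreading enzymes can erase the mismatch, so put one phosphorothioate bond between the last two bases or use non-proofreading Taq. Experience differs between labs, so check bacterial coverage and sequence a few extracts with both primer pairs. Switch if chloroplast nearly disappears.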